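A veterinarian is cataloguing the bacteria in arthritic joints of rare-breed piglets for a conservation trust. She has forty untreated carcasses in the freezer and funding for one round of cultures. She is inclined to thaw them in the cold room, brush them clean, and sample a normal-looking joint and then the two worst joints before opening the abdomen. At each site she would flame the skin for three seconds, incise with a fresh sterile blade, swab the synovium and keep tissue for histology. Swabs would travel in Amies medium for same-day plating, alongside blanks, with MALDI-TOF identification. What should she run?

Joint culture works best on freshly dead animals, in which whatever caused the arthritis is still alive. After freezing and slow thawing, survival is likely to be uneven. Staphylococci, streptococci and Trueperella should often remain recoverable, whereas Glaesserella parasuis may well be lost. Mycoplasma hyorhinis would be missed on ordinary plates even if it survived. The catalogue could therefore describe which bacteria tolerate a freezer, and neither Amies medium nor same-day plating would repair that loss. Histology, despite ice damage, should reveal inflamed joints that grew nothing, but it will rarely name the cause.

The brief flaming also deserves thought. It is plausible on the nearly bare skin of a commercial piglet, but some rare breeds have dense or woolly coats, and any carcass may be wet after thawing. Three seconds might only singe or dry the hair, leaving live organisms for the blade to carry inward. This risk is less certain because the coat is not described, but skin staphylococci and streptococci would look convincingly like pathogens. Blanks never touch the skin, and the normal-looking joint could expose contamination only after the money was spent.

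Other concerns carry less weight. The piglets were untreated, so antibiotic suppression is unlikely. Cold thawing and sampling before opening the abdomen limit gut contamination, while fresh blades and taking the normal joint first limit carryover.

She should run the cultures in the planned order, but after flaming she should reflect the skin and enter the capsule with a second sterile blade. She should also freeze a piece of unfixed synovium from each joint for Glaesserella and Mycoplasma PCR, even if testing must await further funds. Until then, the trust should receive a list of bacteria recoverable from frozen carcasses, with inflamed, culture-negative joints recorded as unresolved.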